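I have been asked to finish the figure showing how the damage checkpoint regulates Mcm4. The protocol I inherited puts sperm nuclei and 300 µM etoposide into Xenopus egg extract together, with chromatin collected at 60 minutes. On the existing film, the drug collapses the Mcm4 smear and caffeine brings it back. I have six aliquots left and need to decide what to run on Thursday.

A film like this probably comes from two effects together. Etoposide present during decondensation traps topoisomerase II, keeps nuclei small and reduces chromatin Cdc7 regardless of the checkpoint. With the usual kinase surplus gone, checkpoint-driven dephosphorylation wins. Caffeine rescue therefore tells me only that the checkpoint is necessary.

I will add the drug about 30 minutes after sperm, once I see nuclei. Since other labs get mixed results, I will run time-zero addition alongside, both with and without 5 mM caffeine. If caffeine restores Mcm4 while Cdc7 stays low, I will report two effects.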